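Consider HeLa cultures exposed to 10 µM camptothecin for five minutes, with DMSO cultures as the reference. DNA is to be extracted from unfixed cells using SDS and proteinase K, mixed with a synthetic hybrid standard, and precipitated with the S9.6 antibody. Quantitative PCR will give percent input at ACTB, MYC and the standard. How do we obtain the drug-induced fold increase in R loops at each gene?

A DRIP signal arises from hybrids that form in the cell, survive extraction, and are captured by antibody. Write percent input as P = H × S × E, where H is hybrid abundance, S is the surviving fraction, and E is capture efficiency.

The standard tracks E, so N = P(gene) / P(standard) is proportional to H × S. Consequently:

N(drug) / N(DMSO) = true fold increase × S(drug) / S(DMSO).

The ratio is correct only when survival is equal. Camptothecin, however, stalls topoisomerase I on cut DNA beside the induced hybrids. Instant SDS lysis prevents religation, leaving nicks that are thought to let those hybrids unwind. DMSO cultures have few stalled complexes, so S(drug) is the smaller term. Algebraically, halving survival would conceal a doubling completely. An RNase H control does not measure S either.

We must therefore equalize survival at the bench by letting the enzyme finish its reaction.

1. End the exposure by aspirating and rinsing with prewarmed PBS.
2. Hold every culture in drug-free medium at 37°C for 15 minutes.
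3. Remove the medium and scrape into SDS/proteinase K at room temperature.
4. Add the standard before immunoprecipitation, compute the ratio above, and report it as a five-minute pulse with 15 minutes of recovery.

Both the mechanism and the interval rest on narrow evidence, so test the assumptions. If S improves, ACTB and MYC should show greater induction after recovery than after instant lysis.

If religation is complete, protein-linked DNA should be near baseline. Lyse sister cultures in 1% SDS without proteinase K, sonicate, chill with 0.1 volume of 2.5 M KCl, and quantify both genes from the washed, deproteinized pellet. Extend recovery only as far as necessary, since H may decay.

If the rise in H preceded recovery, it should also appear in ChIP of catalytically inactive RNase H1 from cells crosslinked as the pulse ends.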